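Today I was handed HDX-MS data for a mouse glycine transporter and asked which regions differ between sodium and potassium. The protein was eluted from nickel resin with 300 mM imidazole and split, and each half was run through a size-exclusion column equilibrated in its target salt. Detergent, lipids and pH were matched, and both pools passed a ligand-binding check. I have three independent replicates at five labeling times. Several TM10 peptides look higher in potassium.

I should compare the two states directly and attribute well-supported differences to the ion swap.

The elution buffer and TM10 did make me pause. When an eluate is merely diluted, millimolar imidazole follows the protein into both samples, and it need not cancel because it may act on only one state. In the related serotonin transporter, it can raise TM10 exchange in potassium while doing little in sodium. With diluted eluate, I would want it removed or tested in both salts.

Here, though, each half went through size exclusion into its own buffer. That separates the protein from imidazole and from the eluate's sodium. There is no meaningful carryover to control for, and an add-back experiment would test a condition absent from these measurements. A signal in TM10 is not itself evidence of an artifact.

I will therefore do the ordinary analysis.

1. I will check peptide assignments and isotope envelopes, keeping peptides measured reliably in both states.
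2. For every peptide and labeling time, I will calculate ΔD as mean uptake in potassium minus mean uptake in sodium.
3. I will calculate its standard error as √(sK²/3 + sNa²/3), where sK and sNa are the replicate standard deviations.
4. I will set a significance threshold from these replicates. About 0.3 to 0.5 deuterons is a rough guide, but our own scatter decides.
5. I will give most weight to differences that hold at consecutive times and agree across overlapping peptides.
6. I will map those differences onto the structure and describe the size-exclusion step in the methods.

If the TM10 peptides pass, I will report that replacing sodium with potassium increases exchange there, consistent with a more dynamic helix under these detergent conditions.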